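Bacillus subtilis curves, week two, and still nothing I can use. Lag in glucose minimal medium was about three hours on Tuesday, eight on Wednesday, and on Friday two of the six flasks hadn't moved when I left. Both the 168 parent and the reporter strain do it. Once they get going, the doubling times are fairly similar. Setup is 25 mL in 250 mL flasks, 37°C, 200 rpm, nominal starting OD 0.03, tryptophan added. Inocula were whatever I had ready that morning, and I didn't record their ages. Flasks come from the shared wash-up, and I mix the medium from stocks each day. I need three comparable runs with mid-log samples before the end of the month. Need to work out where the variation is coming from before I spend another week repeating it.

The inoculum is my best bet. Variable lag with similar doubling times in both strains points to the state of the cells going in. Stationary B. subtilis lyses or sporulates, so OD 0.03 can mean very different numbers of cells ready to grow, and any coming from LB also have to adapt.

I'll streak fresh plates, grow a colony in LB for a few hours, then set up serial dilutions overnight in the same minimal medium. In the morning I'll take whichever is at OD 0.3 to 0.6 and dilute to a measured 0.03 in prewarmed medium, recording preculture age and OD.

Detergent residue comes next, especially if Friday's stalled flasks shared an inoculum with ones that grew. Daily mixing is less likely, and one batch of base, with iron and tryptophan added fresh, mostly removes it.

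One day with 168 should separate these: exponential versus old inoculum, each in shared-wash versus disposable flasks, in duplicate, all in one medium batch. If lag follows the inoculum, the new preculture fixes it. If it follows the flasks, I'll keep my own well-rinsed set. If everything lags, I'll remake the stocks and try 0.02% casamino acids, if the reporter tolerates it.

I'll run the reporter alongside with exponential inoculum and disposable flasks, sampling both strains at a fixed OD, so this could count as run one.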